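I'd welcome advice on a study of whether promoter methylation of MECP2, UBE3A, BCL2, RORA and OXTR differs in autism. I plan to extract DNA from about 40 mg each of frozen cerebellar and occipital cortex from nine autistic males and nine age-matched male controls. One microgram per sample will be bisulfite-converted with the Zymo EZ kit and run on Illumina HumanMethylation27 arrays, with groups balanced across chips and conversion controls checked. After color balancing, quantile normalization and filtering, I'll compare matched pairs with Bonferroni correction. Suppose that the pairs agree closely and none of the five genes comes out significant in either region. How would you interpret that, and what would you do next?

Let's start with what this array relies on. It reads about two CpGs for most genes, an approach suited to tumours and cell lines, where whole promoter islands change together. Could we miss a difference between probes? Neighbouring island CpGs also tend to share their methylation state in brain, so a promoter-wide change should register. To overturn our reading, a substantial difference would have to spare the measured sites. That is possible for a focal element or island shore, but it is a less likely explanation than similar promoters.

Bisulfite analysis also treats protected cytosine as methylcytosine, which works best where hydroxymethylcytosine is scarce. Brain, especially cerebellum, has plenty, and we measure their sum. However, both marks are generally low in promoter island cores, and hiding a difference would require nearly equal, opposite changes in both regions. We have no reason to expect that.

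Finally, nine pairs with array-wide Bonferroni correction could miss a real effect. But our pairs agree closely, which tells us more than nonsignificance does. If paired differences had a standard deviation of three percentage points, our unadjusted 95% intervals would be roughly plus or minus two points.

We should read this as a real negative: there is no large, consistent autism-associated difference at the assayed promoter sites in either region. It leaves open changes confined to rare cells or a minority of patients. Next, we would report effect sizes, intervals and probe positions, and use remaining DNA for targeted bisulfite sequencing across the five promoters, expecting it to confirm the result.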